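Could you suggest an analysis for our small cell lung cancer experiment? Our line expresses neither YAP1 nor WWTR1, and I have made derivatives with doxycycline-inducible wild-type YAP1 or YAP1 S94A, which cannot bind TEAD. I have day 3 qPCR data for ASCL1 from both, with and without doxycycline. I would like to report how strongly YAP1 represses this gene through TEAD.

Repeat the induction with a GFP line in the same vector. S94A may be active: in virus-positive Merkel cell carcinoma, it can raise T antigen expression while wild-type lowers it. Any such rise in ASCL1 would exaggerate repression measured against the mutant.

For each line, calculate L = log2(induced/uninduced). Report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), each with a two-sided test. Negative W with zero or positive M supports TEAD-dependent repression. The reversal may not occur in lung cells, and M lets you check.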